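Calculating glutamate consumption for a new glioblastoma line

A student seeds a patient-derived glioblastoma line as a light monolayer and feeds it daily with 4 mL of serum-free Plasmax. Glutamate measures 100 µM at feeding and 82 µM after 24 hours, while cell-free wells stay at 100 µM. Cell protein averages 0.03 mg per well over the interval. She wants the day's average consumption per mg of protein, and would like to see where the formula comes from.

Use the ordinary difference between fresh and spent medium, divided by the full 24 hours.

A well of volume V at concentration C contains V × C of glutamate. Cells with protein mass P, consuming at an average net rate q, remove q × P × t in time t. Provided glutamate remains available throughout, these quantities balance:

V × (C at start − C at end) = q × P × t.

Rearranging gives q = 4 mL × 18 µM ÷ (0.03 mg × 24 hours), or 100 nmol per hour per mg.

The left side can never exceed the amount supplied. That matters in established glioblastoma monolayers, which can drain 100 µM in about 3 hours and go without for the other 21. The equation then returns only a lower bound, and the true rate requires samples from the first hours.

Here, 82 µM remains, so the cells had glutamate all day and the calculation stands. Because findings on clearance differ among laboratories, she should look at the remaining concentration again whenever she changes line, density or volume.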